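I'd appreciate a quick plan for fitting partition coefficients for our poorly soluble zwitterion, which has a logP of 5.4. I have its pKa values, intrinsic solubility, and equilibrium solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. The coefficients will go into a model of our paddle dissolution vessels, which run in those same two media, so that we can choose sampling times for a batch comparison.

Go ahead with your existing values. Standard media can mislead when such a compound is modelled in the intestine, where fatty acids may lower fasted solubility and widen the food effect. That calls for a separate fit with oleic acid and cholesterol added. Your vessels, however, hold exactly the media you measured.

Calculate the neutral and ionized aqueous solubilities at each pH, fit both coefficients using 3 and 15 mM bile salt, and confirm that they reproduce your measurements. Then simulate the vessels and place samples along the rise and plateau.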